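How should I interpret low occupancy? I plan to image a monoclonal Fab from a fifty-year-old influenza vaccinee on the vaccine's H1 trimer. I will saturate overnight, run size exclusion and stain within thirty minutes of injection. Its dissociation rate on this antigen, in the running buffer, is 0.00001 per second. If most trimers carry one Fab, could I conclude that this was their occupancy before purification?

**Best answer:** Counting partners after removing the free ones invites an undercount, because departing molecules are not replaced. That is probably why some vaccine-recalled Fabs vanish from polyclonal maps of the vaccine antigen while appearing on an older strain that they prefer.

Such loss needs dissociation to be fast relative to handling, and yours is slow. The surviving fraction is exp(−0.00001 × 1,800), or about 98%, which cannot turn three Fabs per trimer into one.

So yes, that conclusion would hold, whichever strain primed your donor. Keep the vaccine antigen and the column, classify the particles as usual, and report the occupancy you see.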